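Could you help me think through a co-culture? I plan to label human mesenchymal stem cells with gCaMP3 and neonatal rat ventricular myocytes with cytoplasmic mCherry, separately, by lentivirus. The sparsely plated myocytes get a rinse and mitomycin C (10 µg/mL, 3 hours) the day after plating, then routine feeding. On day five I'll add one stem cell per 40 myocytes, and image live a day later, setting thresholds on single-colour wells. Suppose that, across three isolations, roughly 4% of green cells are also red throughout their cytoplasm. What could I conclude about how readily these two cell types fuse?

A stem cell could turn red by eating debris from dead myocytes, but engulfed mCherry stays in endosomes and lysosomes as puncta. You are scoring red throughout the cytoplasm, which those cells would not show. The protein is also far too large to cross gap junctions, so an even fill points to shared cytoplasm. Your single-colour wells account for bleed-through and autofluorescence, and three isolations show that the result repeats.

You could conclude that these cells fuse spontaneously and fairly quickly, though only a small minority do so. Roughly one in 25 labelled stem cells appears as a fusion product within a day under your plating conditions.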